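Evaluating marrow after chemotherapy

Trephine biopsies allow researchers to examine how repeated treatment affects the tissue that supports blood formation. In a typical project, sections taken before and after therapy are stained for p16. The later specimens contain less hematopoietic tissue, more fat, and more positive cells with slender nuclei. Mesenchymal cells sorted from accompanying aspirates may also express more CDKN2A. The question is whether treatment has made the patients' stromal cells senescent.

Nuclear shape cannot establish cell identity in fatty marrow. The lipid droplet of an adipocyte flattens its nucleus until it resembles that of an adjacent stromal cell, so expanding fat can inflate an apparently stromal count. Aspirate measurements do not correct the error, because few mature adipocytes survive processing and sorting.

The remedy is to score the populations separately on the slide. Combine p16 with perilipin and a validated stromal stain, such as LepR, and use optical sections to determine which cell contains each nucleus. For every biopsy, count total and positive cells per marrow area among adipocytes, perilipin-negative stroma and other cells.

Two ratios follow. A population's positives divided by all positives give its contribution to the signal. Its positives divided by its own cell count give its staining frequency. More adipocytes at a constant frequency indicate altered composition, whereas increased stromal senescence requires at least an increased stromal frequency.

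Support for predominantly adipocytic staining is limited and comes from injured mice, so human proportions must be measured. Neither ratio proves functional senescence.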